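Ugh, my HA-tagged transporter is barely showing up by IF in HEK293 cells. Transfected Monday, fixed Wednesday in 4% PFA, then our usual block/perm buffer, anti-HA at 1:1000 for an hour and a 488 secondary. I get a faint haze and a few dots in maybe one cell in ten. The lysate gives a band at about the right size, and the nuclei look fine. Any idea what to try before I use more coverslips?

My first suspect is low transfection efficiency, with weak staining on top. A lysate band can come from a small minority of cells, and a transporter spread through membranes is easy to miss. Check that the band is absent from untransfected lysate, then co-transfect a little red fluorescent protein plasmid, about a tenth of the DNA. If few cells are red, fix the transfection with healthy cells at 60 to 80% confluence and a fresh DNA to reagent titration. Use poly-lysine coating too, as transfected HEK293 cells wash off easily.

If plenty are red but HA is faint, the antibody is probably too dilute or the tag inaccessible. Try 1:200 to 1:250 overnight at 4°C, with secondary at 1:500, and confirm that the antibody works for IF and the secondary matches its host species.

Also check what is in your block/perm buffer. Saponin must stay in the antibody solutions and washes, or a cytoplasmic tag may be unreachable. If it contains Triton, a long incubation can extract membrane proteins, so use 0.1% for five minutes and then block without detergent, or switch to 0.1% saponin throughout. Keep fixation to 10 to 15 minutes.

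Before using new coverslips, soak one of the existing ones off in PBS and restain it overnight with the stronger primary in 0.1% saponin. If many cells light up, staining was the problem. Look at an untransfected sample at the same settings, if you have one, since that haze and those dots may just be background.

For the next run, four coverslips will do: your construct with brief Triton, your construct with saponin, untransfected cells, and any HA construct known to stain well. If that control is bright and your transporter stays dotty in red cells, it may be getting degraded or aggregating. Try fixing at 24 hours with less DNA, and if that fails, move the tag to the other end.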